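If you engineered plant immune receptors, you'd assume that taking away the recognition domain ends the association with its target. But fish the receptor out of an extract, and the target can come along anyway, supported by the remainder of the protein. You might decide that the domain never mattered. Any test that can be passed in two ways sets this trap.

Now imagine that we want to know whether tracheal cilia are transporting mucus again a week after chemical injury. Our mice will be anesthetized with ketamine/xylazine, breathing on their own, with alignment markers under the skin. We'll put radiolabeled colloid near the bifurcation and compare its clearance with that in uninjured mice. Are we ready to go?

Ask whether this test, too, can be passed a second way, because then a missing part will look present. Our domain is the cilia, and our remainder is the air leaving the lungs, nudging mucus along. With ciliated cells gone, it can maintain about half of normal clearance, and with cilia present but immotile, about 80%. We could announce a recovery that hasn't happened.

Could we subtract the airflow? No, because its share shrinks when cilia work. We have to stop it. Euthanize by overdose, confirm death, and deposit the tracer straight away, with the body level at 37°C. Image within 30 seconds and compare initial slopes. The evidence from different labs is mixed, so confirm for yourselves that uninjured mice keep most of their live rate and known immotile mice clear next to nothing.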